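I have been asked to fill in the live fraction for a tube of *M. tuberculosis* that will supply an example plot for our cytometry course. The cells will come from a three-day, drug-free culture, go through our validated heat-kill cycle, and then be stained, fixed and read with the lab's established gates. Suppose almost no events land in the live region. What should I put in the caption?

I should report the reading as it stands. A low live fraction needs troubleshooting when it comes from young, untreated tuberculosis cells, which read about 90–95% calcein-only when stained with calcein violet-AM and Sytox green and then fixed. Blaming their waxy envelope would set the baseline too low. This tube, however, is heat-killed before it meets either dye, so the youth of the source culture has no bearing on it. Almost no live events is the correct result. I will give the measured percentage and caption the plot as heat-killed cells.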